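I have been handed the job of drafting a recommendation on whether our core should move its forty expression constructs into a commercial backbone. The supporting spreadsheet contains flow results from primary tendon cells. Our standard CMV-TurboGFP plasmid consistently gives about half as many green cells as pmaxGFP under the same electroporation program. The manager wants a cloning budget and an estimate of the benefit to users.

The two plasmids encode different GFPs, and that catches my attention. TurboGFP is a nonaggregating relative of the kit reporter and tends to produce dimmer cells, fewer of which clear autofluorescence. Any advantage belonging to the kit's protein would vanish when we inserted our forty genes.

I will therefore budget for one clone first, placing our TurboGFP in the commercial backbone with identical translation start context and transcript position. I will electroporate tendon cells with equimolar standard plasmid (A), new clone (B) and pmaxGFP (C), using a nonfluorescent plasmid for gating. Across separate days, I will calculate within-day ratios of percentage and intensity.

The spreadsheet reports A/C, which equals (A/B) × (B/C). Only A/B, the vector effect, bears on migration. B/C belongs to the reporter, and the evidence is too limited for me to guess its size.

If A matches B, I will recommend keeping our collection. If B wins, I will test its promoter and intron before pricing forty transfers, and estimate the benefit from B/A.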